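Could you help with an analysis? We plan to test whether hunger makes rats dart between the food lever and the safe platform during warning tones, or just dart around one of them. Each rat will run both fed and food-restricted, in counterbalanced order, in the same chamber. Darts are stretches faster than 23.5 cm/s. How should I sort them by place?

Practice effects are the obvious worry with repeated testing, but counterbalancing keeps them from favoring either feeding state. I would look harder at using a speed criterion to delimit something whose endpoints you need. Moving bodies take time to speed up and slow down, so the qualifying stretch can miss both departure and arrival.

Your rat might run all the way from platform to lever and qualify only near the lever. You would undercount journeys, and might decide that hungry rats scurry around the food when they are really commuting.

Treat each dart as possibly just the quickest portion of a journey, and relabel it with 1 s of track added on either side before comparing states. First join fragments separated by less than 0.8 s. Then score lever, platform, both or neither, once for the dart and once for the longer path, and report the two together. Check that speed returns to baseline within your margin in both states, and repeat at half and double the margin. Keep the original boundaries for speed and duration.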